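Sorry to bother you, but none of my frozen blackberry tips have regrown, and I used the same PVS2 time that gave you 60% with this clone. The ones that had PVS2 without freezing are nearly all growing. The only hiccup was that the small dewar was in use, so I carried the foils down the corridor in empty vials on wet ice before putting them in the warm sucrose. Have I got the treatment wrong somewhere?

It's no bother, and your PVS2 time is probably fine. The likeliest culprit is the trip on wet ice. Foils warm within seconds out of nitrogen, and warming in air lets lethal ice crystals form before the tips reach the sucrose. Your healthy unfrozen controls show that they tolerate the solutions.

Repeat with the same PVS2 time, changing the transfer:

1. Keep the foils under liquid nitrogen until the moment of warming. If the dewar is busy, bring the sucrose to the nitrogen in capped sterile tubes.
2. Using precooled forceps, plunge each foil within a second or two into about 10 mL of unloading solution, usually 1.2 M sucrose, at the protocol temperature. Swirl and leave for about 20 minutes.
3. Recover as usual, with the first week in darkness.

Twenty frozen tips and ten unfrozen controls should settle it. Regrowth anywhere near 60% would point to the corridor trip.

If only the controls grow again, suspect insufficient dehydration, which they cannot reveal. Check that the tips aren't larger than the protocol specifies, make fresh PVS2, and compare the usual time with one about 50% longer. We could also run a batch side by side to spot handling differences.

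Hang on to the first plates for six to eight weeks, as brown tips occasionally produce a late shoot.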